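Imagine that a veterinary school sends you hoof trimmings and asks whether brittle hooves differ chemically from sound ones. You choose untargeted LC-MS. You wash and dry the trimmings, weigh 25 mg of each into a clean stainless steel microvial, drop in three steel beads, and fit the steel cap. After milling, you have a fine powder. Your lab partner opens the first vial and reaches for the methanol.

Should you stop your partner? Ask yourself what those beads have been hitting. Had it been polypropylene, even a good grade, the wall would now be scratched, and methanol would carry plastic contaminants into your extract. They would crowd the spectrum and could weaken the very signals you came to measure. You would want to shift the dry powder into a fresh tube and find its weight before going further.

But look at our vials. Steel has been hitting steel, right up to the cap. There is no damaged plastic for the methanol to reach, so let your partner carry on.

One milliliter goes into each vial, and the vials spend an hour in an ice-cold sonic bath. You spin out the solids, take the same volume from every extract, and concentrate it for injection as you normally would. You still run blanks, because solvents have backgrounds of their own, and you reject features under three times the blank level. And what do you divide by? You use the 25 mg you weighed in, because all of it was extracted.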